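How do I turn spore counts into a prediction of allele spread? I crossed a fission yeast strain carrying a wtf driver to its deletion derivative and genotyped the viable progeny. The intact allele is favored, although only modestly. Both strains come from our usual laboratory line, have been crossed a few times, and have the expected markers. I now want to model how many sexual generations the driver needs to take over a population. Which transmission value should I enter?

Most people would enter the observed fraction, but that could make the predicted spread far too slow. Even within one laboratory line, gene conversion during routine crosses can turn a paralog into an antidote that weakens drive. Its frequency is unknown, so check your stocks. In both actual parents, Sanger-sequence the target locus and its closest paralogs in full, especially antidote-only copies, using unique flanking primers. Look for tracts copied from the driver. If you find one, delete that paralog in both parents and compare crosses. Use suppressor-free transmission as your baseline, and model any confirmed suppressor separately.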